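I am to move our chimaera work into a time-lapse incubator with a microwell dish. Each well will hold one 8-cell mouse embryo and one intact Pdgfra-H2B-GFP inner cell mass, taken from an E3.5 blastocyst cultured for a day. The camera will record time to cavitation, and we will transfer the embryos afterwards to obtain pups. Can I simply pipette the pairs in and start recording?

Pipetting alone leaves the contact face to chance, and these late masses will not correct a bad start. When epiblast lands against the host, donor endoderm remains where trophectoderm should be. I would be timing abnormal blastocysts that can implant yet never come to term. Endoderm placed against the host gives roughly nine normal blastocysts in ten. I will therefore load the dish under a fluorescence stereomicroscope, nudge each GFP-bright face onto the blastomeres, and check for rolling before docking it and starting the camera.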